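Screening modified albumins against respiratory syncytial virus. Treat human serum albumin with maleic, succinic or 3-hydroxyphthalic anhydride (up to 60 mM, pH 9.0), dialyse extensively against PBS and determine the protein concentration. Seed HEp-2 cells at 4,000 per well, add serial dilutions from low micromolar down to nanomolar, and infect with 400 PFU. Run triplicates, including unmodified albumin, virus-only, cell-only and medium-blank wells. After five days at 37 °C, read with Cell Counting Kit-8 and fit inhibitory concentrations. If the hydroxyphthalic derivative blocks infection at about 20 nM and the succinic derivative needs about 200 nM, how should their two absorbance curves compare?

Let's start with what makes the colour. Living cells reduce the kit's tetrazolium to a dye that absorbs at 450 nm. We are infecting at roughly 0.1 PFU per seeded cell, and five days allows several rounds of spread, so virus-only wells should be badly damaged and read low. Cell-only wells should read high, and an inhibitor moves us from the first level towards the second.

We should ask whether the modified albumins could themselves harm the cells, since that would pull absorbance down and disguise protection. To shift our midpoints, they would need to cause substantial damage at tens to hundreds of nanomolar. That is unlikely. These are negatively charged proteins that are generally well tolerated, and even 1 µM is only about 0.07 mg/ml. Extensive dialysis removes the small hydrolysis products and restores the pH. Any toxicity would most likely appear as a droop at the highest doses, which uninfected wells given the same dilutions would reveal.

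We might also wonder whether albumin changes the dye signal directly. At these concentrations it adds little to the protein already present in serum-containing medium, and the unmodified albumin series checks for a general protein effect, so we have no good reason to expect a tenfold artefact.

So, plotting absorbance against increasing log concentration, we expect two rising sigmoid curves, with the hydroxyphthalic curve about tenfold, or one log unit, to the left. It reaches half protection near 20 nM, while the succinic curve does so near 200 nM. Between those concentrations, the hydroxyphthalic wells should be clearly darker. Both curves start near the virus-only level and, if protection is complete, converge near the cell-only level, although the succinic derivative may only just get there at low micromolar doses. Unmodified albumin should stay near the virus-only baseline.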